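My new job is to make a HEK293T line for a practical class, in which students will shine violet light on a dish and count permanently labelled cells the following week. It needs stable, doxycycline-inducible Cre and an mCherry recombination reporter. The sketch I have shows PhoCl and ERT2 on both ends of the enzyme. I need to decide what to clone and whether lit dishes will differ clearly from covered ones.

I can see why the sketch cages both ends, since covered dishes should stay blank. But the lit ones could stay blank too. In exactly this kind of line, that construct can change colour and still fail to recombine. Perhaps two cuts per molecule happen too rarely, though that is untested.

I'll clone Cre-PhoCl-ERT2-ERT2, keeping Cre complete and its N-terminus bare, with a flexible seven-residue glycine-serine spacer between the anchors. One cut will remove the pair.

Then my problem becomes leak. With high expression I'd get a twofold difference at best, which makes a poor demonstration. I need to sort for low expression before the reporter goes in, then compare 2 and 10 nM doxycycline. I can't go arbitrarily low, because lit dishes lose labelled cells as well.

My starting routine will be a day of induction, fresh medium, and three half-minute pulses at 405 nm and 0.5 mW/mm², four hours apart. I'll count mCherry cells five or six days after induction and choose the dose that gives students enough to count, well above the induced, covered dishes.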